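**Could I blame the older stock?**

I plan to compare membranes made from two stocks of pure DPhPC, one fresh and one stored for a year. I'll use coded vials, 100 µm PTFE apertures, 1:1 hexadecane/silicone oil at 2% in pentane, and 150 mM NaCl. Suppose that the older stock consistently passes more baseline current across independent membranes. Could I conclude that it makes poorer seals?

**Best answer**

People will mention operator bias, but your coded vials cover that.

You are also judging two candidates under one inherited condition, which misleads when their requirements differ. Cool-adapted fat cells, for example, can lose their lead in maximal respiration when everything is assayed at 37°C.

The bilayer version involves your oil mixture. DPhPC/polybutadiene-b-poly(ethylene oxide) hybrids are reported to leak with it and seal with hexadecane alone, so identical pretreatment can make them look inherently worse. However, both your stocks are pure DPhPC, for which either pretreatment works.

Keep the oil and compare the leak conductances normally. A consistent excess would justify saying that the older stock seals worse, and using the fresh one.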